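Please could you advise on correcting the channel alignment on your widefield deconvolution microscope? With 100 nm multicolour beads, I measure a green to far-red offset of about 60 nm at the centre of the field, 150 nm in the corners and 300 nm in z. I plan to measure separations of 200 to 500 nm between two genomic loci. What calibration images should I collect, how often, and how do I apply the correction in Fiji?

Use a 3D correction that varies across the field, since your offsets suggest a magnification difference as well as a shift. I would fit an affine transform to beads and apply it to the measured spot coordinates, which avoids interpolating your images.

Collect these using your experimental objective, filters, oil and channel order:

- Image 5 to 10 fields of sparse 100 or 200 nm multicolour beads on a number 1.5H coverslip in your usual mountant. Aim for a few hundred beads, including the corners, with 65 to 100 nm pixels and 200 nm z steps.
- Keep two additional bead fields for testing the fit.
- Image at least 100 spots from one locus labelled in both colours, ideally with interleaved probes. The true separation is essentially zero, so this measures your error inside nuclei.

Take beads every session once the temperature has settled, and after any optical change. Include the two-colour control in every FISH batch.

In Fiji, check the voxel size and deconvolve beads and samples identically. Localise each channel with subpixel precision using RS-FISH or TrackMate, export the coordinates, convert them to nanometres and pair beads by nearest neighbour. In Excel, R or Python, regress each green coordinate against far-red x, y and z, then apply those three equations to your far-red loci. If all your beads lie on the coverslip, they cannot constrain z scaling, so instead fit the three offsets against x and y only and subtract them. For corrected overlays, use Fast4DReg for simple shifts, or the standalone program Chromagnon to include magnification and rotation.

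Aim for bead residuals below about 20 nm laterally and 50 nm axially. If the FISH control retains a consistent z offset, subtract that too, since coverslip beads miss depth effects. Report the control's apparent separation alongside your data, because localisation noise inflates short distances. If it exceeds about 100 nm, mostly from z, compare lateral distances instead.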